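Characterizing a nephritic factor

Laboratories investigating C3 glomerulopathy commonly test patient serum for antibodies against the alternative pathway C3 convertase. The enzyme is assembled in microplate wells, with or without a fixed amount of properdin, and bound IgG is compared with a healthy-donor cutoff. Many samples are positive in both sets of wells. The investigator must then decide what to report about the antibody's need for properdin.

Two positive results do not establish independence. Some antibodies stabilize the convertase in serum only when properdin is blocked, yet retain roughly half their binding at 2 µg/mL properdin. A falling signal is also inconclusive, because independent antibodies lose binding too.

The subtype is therefore assigned by function. Mix patient and normal serum equally, assemble convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately. Follow time courses with and without a properdin inhibitor. Score once control lysis reaches background, around 30 and 40 minutes with active properdin and 50 and 60 minutes under blockade. Divide mean lysis by that of matching pooled normal serum. Each condition's cutoff is the healthy-donor mean ratio plus three standard deviations.

Dependent antibodies stabilize only with properdin, independent antibodies either way, and inhibited antibodies only without it. Confirm by comparing purified immunoglobulin in normal and properdin-depleted serum.

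For support, titrate properdin in the ELISA. Inhibited antibodies tend to lose binding at lower concentrations, but no threshold is validated, so include functionally typed references.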